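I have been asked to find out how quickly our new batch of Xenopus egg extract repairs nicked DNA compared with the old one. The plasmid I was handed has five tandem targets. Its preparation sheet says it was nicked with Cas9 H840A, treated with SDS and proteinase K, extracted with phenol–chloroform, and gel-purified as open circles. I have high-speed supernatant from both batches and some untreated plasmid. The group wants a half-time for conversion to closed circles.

Five nickase targets in a row make me pause. When Cas9 accompanies such a plasmid into a replication reaction, synthesis after fork collapse can stay at the no-repair level. The likely explanation, though unproven, is that bound Cas9 gets in the way. In that experiment I would want one target, or enzyme-free nicks protected by Tet repressor.

This DNA, however, has been through detergent, protease, phenol and a gel. The Cas9 is gone, and I simply have nicked circles. I can use them as supplied in an ordinary ligation time course. Protecting the nicks would only inhibit the reaction I am supposed to time.

1. I will run the starting material beside untreated plasmid to confirm that it is open circular and to record any closed background.
2. I will add equal amounts of DNA to the two extracts, matching temperature, volume and energy mix. A buffer-only tube will be my negative control.
3. I will sample at zero, at short intervals over the first few minutes, and then out to half an hour. Resealing is fast, so each aliquot goes straight into SDS and EDTA.
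4. I will deproteinize the samples and run them on agarose containing ethidium bromide, so that covalently closed circles separate from nicked ones even if they were relaxed.
5. I will calculate closed signal divided by closed plus nicked signal, using standards to allow for their different staining. I will also check that total DNA recovery stays steady.
6. I will read off the time at which each curve is halfway to its plateau, repeat with independently thawed aliquots, and report both half-times and plateaus with their spread.

Supernatant alone does not replicate this double-stranded plasmid, so I have no collapse baseline to calculate. A circle closes only when its last nick is sealed, and I will label the result as time to full closure. Since both batches get the same substrate, I can compare them directly.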